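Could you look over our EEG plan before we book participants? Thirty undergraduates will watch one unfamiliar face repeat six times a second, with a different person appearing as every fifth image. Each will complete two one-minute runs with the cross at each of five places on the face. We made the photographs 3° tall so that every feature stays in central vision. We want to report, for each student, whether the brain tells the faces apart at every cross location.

Enlarge the photographs to at least 6.7° tall, roughly where individual detection stops improving. At 3° the identity response is so weak that, with two minutes per location, you should expect only about one student in seven to reach significance at all five. Nor can you count on small faces to erase differences between locations. At 6.7°, expect roughly two thirds to pass everywhere. Keep your five locations if possible. If you must choose one, put the cross just below the nasion, the dip between the eyes, although its advantage is tentative.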